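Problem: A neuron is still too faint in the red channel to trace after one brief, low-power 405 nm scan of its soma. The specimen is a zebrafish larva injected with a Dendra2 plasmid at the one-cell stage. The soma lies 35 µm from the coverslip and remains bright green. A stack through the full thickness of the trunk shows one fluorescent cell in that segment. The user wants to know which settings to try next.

Remedy: Continue with 405 nm light. Its illumination cone causes trouble when other Dendra2-expressing cells lie above or below the target, and such tissue calls for primed conversion with simultaneous weak blue and strong red light. Here the stack shows only one expressing cell, so the cone has nothing else to mark. The dose was probably just too small. Repeat short scans inside the soma, checking with 559 nm excitation until it is clearly red. Allow 2–4 hours for red protein to fill the neurites before tracing.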